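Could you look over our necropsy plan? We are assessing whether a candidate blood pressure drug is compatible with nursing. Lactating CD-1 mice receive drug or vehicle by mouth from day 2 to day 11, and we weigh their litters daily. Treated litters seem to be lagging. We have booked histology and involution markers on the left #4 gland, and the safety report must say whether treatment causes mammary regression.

Add the thoracic #3 glands from every dam, and give them the same full analysis as #4. An oral drug reaches all five pairs, and litter weight depends on their total output. Because #3 can regress while #4 retains normal markers, your current booking could give false reassurance.

Before excision, photograph every pair and note teat use and lost pups. Weigh #3 and #4 individually, along with any abnormal gland and its vehicle counterpart. Fix the left glands and freeze the right, first removing muscle from #3 and the lymph node from #4. Never pool them.

Score alveoli, nuclear density, β-casein, pSTAT5, pSTAT3 and cleaved caspase-3. Compare drug with vehicle at each position, with one value per dam. Report involution wherever alveoli and pSTAT5 decline while pSTAT3 and cell death rise, and state whether that teat was still being suckled.

This precaution rests on limited evidence from one genetic model. To see whether your drug acts regionally, test whether each dam's #3 minus #4 difference depends on treatment.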